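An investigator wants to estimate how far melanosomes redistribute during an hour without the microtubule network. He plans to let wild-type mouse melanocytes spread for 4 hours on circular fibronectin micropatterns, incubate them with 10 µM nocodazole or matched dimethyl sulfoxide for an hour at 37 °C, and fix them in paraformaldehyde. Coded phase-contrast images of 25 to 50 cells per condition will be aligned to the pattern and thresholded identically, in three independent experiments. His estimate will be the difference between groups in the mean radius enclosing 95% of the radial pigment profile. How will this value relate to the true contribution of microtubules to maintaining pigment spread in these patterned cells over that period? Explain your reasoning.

If his estimate turned out wrong despite clean solvent controls, I would look first at whether the microtubules actually disappeared, since phase contrast cannot show that. Stable microtubules can outlast nocodazole, but to conceal a substantial contribution, enough would have to remain to support transport across the cell. At 10 µM and 37 °C, most of the network should go early in the hour, leaving a few remnants. Any underestimate should be small, and tubulin staining of a parallel coverslip would confirm the loss.

I would next consider contraction, because microtubule loss activates RhoA, and a shrinking cell could carry pigment inward. The edge would need to retreat by an amount comparable to the pigment shift. Cells fully spread on fibronectin patterns generally keep their footprint, and retreat of a few micrometres would be visible in his images, so this is unlikely to mislead him.

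You can expect his value to approximate the true net contribution of microtubules to maintaining pigment spread over that hour, within sampling error. It may well be near zero, because myosin-Va and actin can keep melanosomes dispersed without microtubules. Such a result would be a real finding about the outer extent of pigment, and the plan can stand.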